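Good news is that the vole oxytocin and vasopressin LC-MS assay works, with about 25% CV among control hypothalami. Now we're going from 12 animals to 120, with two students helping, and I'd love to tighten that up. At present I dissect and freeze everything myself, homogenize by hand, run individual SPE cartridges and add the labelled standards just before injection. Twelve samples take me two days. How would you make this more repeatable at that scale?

Move the labelled standards into the extraction solvent, so that they're present during homogenization. Added just before injection, they correct for ionization but miss all your extraction and SPE losses. Then I'd make these changes.

1. Standardize the dissection. Use a brain matrix, fixed landmarks and a fixed time to freezing, and keep the cutting yourself. Include the paraventricular and supraoptic nuclei fully and treat the median eminence consistently, since it is rich in both peptides. Report amount per hypothalamus as well as per milligram.
2. Homogenize in a chilled bead mill, using low-binding tubes and a fixed volume of your current solvent. Prepare single-use aliquots of standards for the whole study.
3. Switch to 96-well SPE with the same sorbent, ideally under positive pressure. A cartridge manifold is a reasonable cheaper option.
4. Run four batches of 30, with groups and sexes balanced and injection order randomized. Give each a calibration curve, a blank and four aliquots of pooled homogenate as QCs.
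5. Give each student the same steps throughout, so operator differences cannot become group differences.

Before starting, have the team process six aliquots of one homogenate on each of two days, aiming for a CV below 15%. If they achieve that and animals still vary by 25%, the remainder is mostly biology or dissection, so control time of day, handling and social housing, and power the study accordingly.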